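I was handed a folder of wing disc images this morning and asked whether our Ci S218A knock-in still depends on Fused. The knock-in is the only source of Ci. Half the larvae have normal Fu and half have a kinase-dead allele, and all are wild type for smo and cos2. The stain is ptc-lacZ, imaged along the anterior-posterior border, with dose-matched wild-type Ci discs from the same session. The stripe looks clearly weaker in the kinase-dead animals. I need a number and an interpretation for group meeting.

Could losing a Fu site flip the direction of the response? That happens when activated Fu is supplied to cells lacking Cos2, where variants missing a site cluster stay flat or fall. These larvae have Cos2, and I am measuring normal border signaling, so the ordinary reading holds.

I'll divide each stripe's intensity by the wild-type border mean, subtract the kinase-dead value from the normal-Fu value, and test the difference two-sided, doing the same for the control. If the weaker stripe holds up, I'll report that Fu still stimulates S218A at the border.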